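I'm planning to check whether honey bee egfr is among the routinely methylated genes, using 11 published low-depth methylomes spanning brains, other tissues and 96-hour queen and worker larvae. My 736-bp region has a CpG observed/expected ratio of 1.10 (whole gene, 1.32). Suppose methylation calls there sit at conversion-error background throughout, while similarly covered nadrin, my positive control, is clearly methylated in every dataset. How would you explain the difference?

I start with what could separate these genes besides methylation. Low depth could hide a signal, but nadrin has similar coverage in the same libraries and is detected every time. Incomplete conversion adds apparent methylation, so it cannot explain egfr's absence of signal. Shallow data could miss rare methylated cells, but hardly routine methylation across 11 datasets.

Next I wonder whether 736 bp represents the gene, since bee methylation clusters in particular exons. The sequence is reassuring here. Methylated cytosines mutate to thymine over generations, so routinely methylated bee genes tend to have CpG ratios well below one. Both 1.10 for the region and 1.32 for the whole gene show no such depletion. That reflects germline history, but independently agrees with the tissue data.

I would explain the difference as biological. Bees methylate a subset of genes, mainly broadly expressed, CpG-depleted ones. Nadrin behaves as a member of that methylated set, while egfr fits the CpG-rich, essentially unmethylated class. I would report no detectable methylation in the egfr sequence examined across these tissues and stages, including 96-hour queen and worker larvae, and conclude that it is very unlikely to be a routinely methylated gene.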